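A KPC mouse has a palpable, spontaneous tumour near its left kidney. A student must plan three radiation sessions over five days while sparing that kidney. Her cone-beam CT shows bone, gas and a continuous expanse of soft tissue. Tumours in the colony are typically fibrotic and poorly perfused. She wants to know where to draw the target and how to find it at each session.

**1. How does this image arise, and what can change it?**

CT records X-ray attenuation, which is similar in tumour and nearby organs, so more projections will not separate them. Intravenous iohexol disappears within minutes without enhancing the tumour. The liver agent Fenestra LC also looks unpromising at one hour, when it mostly marks vessels. However, fibrosis and poor early delivery do not prevent gradual uptake. By 24 hours, tumour regions range from kidney-level dimness to roughly liver-level brightness.

**2. What should the student do?**

She should inject Fenestra LC intravenously, starting from the supplier's dose, and wait about 24 hours. Suitable scan settings are 60 kV, 0.8 mA and 1440 projections, which deliver roughly 6 cGy. Using liver and spleen as positive references and kidney as a low reference, she should identify the uneven mass by shape and position. Her contour must include dim regions that thresholding could discard.

One injection may cover all three sessions, since contrast can last at least six days, by then mainly at the border. She should inspect what remains before giving more.

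A cheaper, same-day option is 250 µl of intraperitoneal iohexol, with scanning at about eight minutes. It outlines the organs and mass, but requires prior ultrasound and fades in 30 to 60 minutes, so every session needs an injection. Oral iohexol adds nothing.

**3. How can she check the result?**

Support for delayed uptake is qualitative and confined to one model, with no Hounsfield cutoff or detection rate, and adjacent diseased pancreas might enhance too. She should first try a few mice with known tumours, confirm location by ultrasound or dissection, and scan excised tumour beside liver, spleen and kidney. To test targeting, she should collect tumour, kidney and duodenum one hour after 4 Gy and stain for γH2A.X. Tumour should be positive and spared kidney negative, although neighbouring duodenum is often irradiated.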